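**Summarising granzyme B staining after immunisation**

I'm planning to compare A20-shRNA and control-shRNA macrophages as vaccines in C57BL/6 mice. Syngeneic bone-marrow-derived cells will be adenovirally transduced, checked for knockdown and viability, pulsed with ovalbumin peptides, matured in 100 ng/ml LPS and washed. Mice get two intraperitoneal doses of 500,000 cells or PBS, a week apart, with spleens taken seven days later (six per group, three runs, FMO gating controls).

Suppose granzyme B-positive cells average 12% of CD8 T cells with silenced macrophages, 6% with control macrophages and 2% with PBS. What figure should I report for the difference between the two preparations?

Let's follow the signal from the injection to the percentage. We start with macrophages carrying peptide, adenoviral material and perhaps a trace of LPS. Washing leaves most free peptide and LPS behind, and after injection some cells die or stay in the peritoneum while others prime T cells. Those T cells could recognise ovalbumin or vector, or be activated as bystanders. Both preparations get the same handling, so this doesn't spoil their comparison, but we cannot call every positive cell ovalbumin-specific.

Next, activated CD8 cells make granzyme B and store it in granules. Some leave for other tissues, and some release their stores, so the spleen gives us a snapshot. To create a twofold difference, those losses would have to remove about half the positive cells selectively in the control group. Nothing here suggests that, and seven days after boosting is a reasonable time to find effectors.

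We then dissociate, fix and stain, losing dead cells and leaving dim ones below the gate, by the same procedure in each arm. Finally we divide by CD8 T cells. Granzyme-rich NK cells stay out with ordinary CD3 and CD8 gating, and we have a frequency, which need not track total cells per spleen. The 2% PBS baseline cancels when we subtract: (12 − 2) − (6 − 2) is still 6. It only affects the ratio, which is 2 for the raw frequencies and 2.5 for the increases above baseline.

We should report a difference of 6 percentage points, with its confidence interval: 12% versus 6% of splenic CD8 T cells were granzyme B-positive, a twofold higher frequency, against 2% with PBS. If we also quote 2.5-fold, we label it as the ratio of increases over PBS.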